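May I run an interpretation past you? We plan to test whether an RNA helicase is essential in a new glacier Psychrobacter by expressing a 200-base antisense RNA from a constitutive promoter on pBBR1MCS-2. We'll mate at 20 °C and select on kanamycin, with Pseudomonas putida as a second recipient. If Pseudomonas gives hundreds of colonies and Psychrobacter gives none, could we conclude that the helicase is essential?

Your evidence would be an absence of colonies, with the positive control in a different organism. A selected colony requires that DNA enter, be copied at each generation, and be tolerated. Failure at any stage looks the same, and because copying depends on the host, one species cannot vouch for another.

Pseudomonas would show that the donor transfers. Psychrobacter might still give nothing whatever the insert, and you would be calling a possibly dispensable gene essential. Although described as broad-host-range, pBBR1MCS-2 cannot be established in some Psychrobacter strains. A replication module from a native plasmid can make it work, which makes replication the likely barrier. The evidence is limited and differs by laboratory, with the plain vector complementing in at least one strain, so yours needs its own test.

Start with a shuttle carrying a Psychrobacter replicon. Before making the antisense construct, mate both the empty shuttle and empty pBBR1MCS-2 into the glacier strain and compare transconjugants per recipient. Confirm that the successful vector can be recovered intact and is retained without selection for the length of your assay. Then clone the antisense fragment into it, and run that same empty backbone beside it in Psychrobacter.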